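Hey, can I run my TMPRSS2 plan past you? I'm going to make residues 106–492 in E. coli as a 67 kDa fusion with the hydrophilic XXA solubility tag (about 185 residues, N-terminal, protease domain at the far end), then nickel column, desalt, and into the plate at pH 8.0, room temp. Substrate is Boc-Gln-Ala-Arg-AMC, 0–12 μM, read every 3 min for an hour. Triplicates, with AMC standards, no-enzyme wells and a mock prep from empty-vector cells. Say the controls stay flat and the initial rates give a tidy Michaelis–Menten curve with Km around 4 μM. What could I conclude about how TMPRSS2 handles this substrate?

AMC lights up when the bond after arginine is cut, so your initial rates report turnover by folded, active enzyme. With the no-enzyme wells and mock prep flat, you can assign that activity to TMPRSS2.

Could the tag distort the Km? It would have to crowd the active site or reshape it, but it's hydrophilic and sits at the opposite end, with the LDL receptor class A and SRCR domains between it and the protease. Your substrate is also only a tripeptide and needs very little room. Any misfolded, inactive molecules would lower Vmax without shifting Km, so I wouldn't worry about the tag.

You could conclude that your recombinant TMPRSS2 cleaves Boc-Gln-Ala-Arg-AMC after arginine, as expected for a trypsin-like protease, with saturable kinetics and half-maximal rate at about 4 μM at pH 8.0 and room temperature. Your top concentration reaches about 75% of Vmax, enough for a reasonable fit, and the AMC standards will put that Vmax in molar units. It should make a good activity assay.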